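Evidence that something is present and intact will exaggerate its usefulness if the job requires more than that.

A small helical protein with a grafted binding motif illustrates this. It may be soluble and heat-stable yet bind weakly, possibly because the helices hold the motif badly. A distant crosslink can help greatly, but variants must be ranked by affinity to find it.

Algae after prolonged darkness offer another example. Their resting fluorescence ratio may look sound while photosynthetic electron transport is undetectable. The ratio describes potential efficiency, and only measurements under light reveal sustained activity.

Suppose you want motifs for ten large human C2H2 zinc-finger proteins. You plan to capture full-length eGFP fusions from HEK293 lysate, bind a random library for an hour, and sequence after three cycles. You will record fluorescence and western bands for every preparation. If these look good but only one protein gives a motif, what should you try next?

Once again, the quality checks demand less than the task does, so unproductive material can pass.

| Case | Reassuring sign | Required function |
|---|---|---|
| Helical protein | Heat stability | Tight binding |
| Algae | Resting ratio | Electron transport |
| Zinc fingers | Glow and band | Motif enrichment |

Trusting the signs, you would clear the preparations of blame and either adjust the selection endlessly or abandon real binders.

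The comparisons show what to measure, but cannot supply the remedy, since the cause here is unknown. Experience favours wheat germ extract, with roughly 50% success, against 15–20% for the native host and 10% for E. coli-based translation.

Reclone the nine failures into an SP6 wheat germ vector with N-terminal eGFP, as both full-length and array-only constructs. Allow 5 µL of coupled reaction per selection per cycle, and include a known binder. Accept a preparation when it enriches a motif that an independent assay or replicate confirms.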